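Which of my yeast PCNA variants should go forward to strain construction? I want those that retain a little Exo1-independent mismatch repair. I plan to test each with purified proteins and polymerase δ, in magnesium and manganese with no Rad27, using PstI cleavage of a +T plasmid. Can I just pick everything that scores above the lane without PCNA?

That rule could select variants that support nicking but no completed repair. PstI nicks one strand of an uncorrected +T site, and a neighboring nick in the other strand, probably from Mlh1-Pms1, produces a little cleavage. Without PCNA the nicking machinery is off, so your reference lane can hide this background.

Screen on a 5′-nicked cytosine-cytosine substrate, which is less prone to the effect. Give every variant its own control with only polymerase left out, since the variants may support different amounts of nicking. Cut 100 ng with your linearizing enzyme and 2 units of PstI for an hour at 37 °C, then express the fragments as a percentage of fragments plus full-length linear DNA. Keep both raw numbers in your table.

Also run promising variants with Msh2-Msh6(F337A). Polymerase δ can rebuild the site through strand displacement, and this mutant still limits displacement despite its mispair-binding defect. Removing Msh2-Msh6 altogether lifts that limit, so don't subtract such a lane.

Build strains for the variants whose complete reactions reproducibly beat both their polymerase-free and F337A controls.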